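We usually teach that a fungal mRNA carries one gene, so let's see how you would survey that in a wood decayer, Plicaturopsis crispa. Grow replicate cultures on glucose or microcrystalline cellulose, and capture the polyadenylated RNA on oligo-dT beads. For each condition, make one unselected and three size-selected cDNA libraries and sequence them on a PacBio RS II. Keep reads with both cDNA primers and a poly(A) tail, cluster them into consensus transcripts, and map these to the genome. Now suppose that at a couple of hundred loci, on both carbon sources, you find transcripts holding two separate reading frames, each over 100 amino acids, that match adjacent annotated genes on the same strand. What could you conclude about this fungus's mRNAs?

We should first ask whether we could have joined two ordinary transcripts ourselves, since ligation, template switching and PCR can all make chimeras. Such accidents draw partners from the whole cDNA pool, favouring abundant or similar sequences regardless of their position in the genome. With roughly ten thousand genes to choose from, they would very rarely pair a gene with its immediate neighbour in the right order, let alone repeat this at a couple of hundred loci in libraries from both carbon sources. Nor should the software have stitched the genes together, because each retained read spans one cDNA from primer to poly(A) tail, and clustering combines reads that cover essentially the same sequence. Artificial joining therefore cannot account for our pattern.

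We have not measured translation, so we cannot say whether ribosomes use the downstream frame. We can conclude, though, that one gene per mRNA is not a strict rule in this fungus: at these loci it makes polyadenylated, polycistronic transcripts spanning two neighbouring genes, on both glucose and cellulose.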